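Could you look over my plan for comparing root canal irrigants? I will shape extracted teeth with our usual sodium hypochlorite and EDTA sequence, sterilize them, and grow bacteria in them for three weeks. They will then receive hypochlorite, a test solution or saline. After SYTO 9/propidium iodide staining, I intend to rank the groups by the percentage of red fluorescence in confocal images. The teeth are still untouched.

Change the preparation before you start. Hypochlorite, particularly with EDTA, can damage dentin so that it stains red even when sterile. The color is strongest beside the canal and weakens outward, so all three groups could appear partly disinfected. Neither washing nor thiosulfate repairs the damage.

1. Shape with saline, clear the smear layer with sonically activated 17% EDTA for the shortest time that opens the tubules, and finish with ultrapure water.
2. Keep untreated teeth with and without bacteria, and add uninfected teeth to every treatment. Match microscope settings, depths and root levels throughout.
3. Zoom in and accept only bacterial signal within tubules. Your rules should detect virtually no dead cells in the uninfected teeth.
4. Compare the area of dead bacteria alongside the survivors within it.

Expect percentage red to flatter the hypochlorite group even after this change. Reports of the effect are sparse and largely descriptive, so let your uninfected teeth show its size. If you cannot tell matrix from cells, call the fluorescence confounded and rank by colony counts.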